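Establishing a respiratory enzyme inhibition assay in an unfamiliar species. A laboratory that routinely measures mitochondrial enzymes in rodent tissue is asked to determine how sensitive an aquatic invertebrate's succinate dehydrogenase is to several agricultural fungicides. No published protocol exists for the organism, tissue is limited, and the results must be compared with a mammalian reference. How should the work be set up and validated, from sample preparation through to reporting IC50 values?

Measure succinate:cytochrome c reductase in microplates, running invertebrate and rodent membranes side by side. It uses the membranes' own quinone, whereas added quinone competes with SDHI fungicides and can inflate IC50s unequally between species. Avoid PMS-based assays, which can bypass the quinone site.

- Develop the method on rodent tissue first to conserve samples. Then prepare at least three independent invertebrate pools of matched life stage, removing gut and shell where practical.
- Homogenise cold in 250 mM sucrose, 10 mM HEPES and 1 mM EGTA, pH 7.4, with protease inhibitors. Clear at 800 g for 10 minutes, pellet at 10,000 g for 15 minutes, wash, and store single-use aliquots at -80 °C. For very small samples, use cleared homogenate from both species. Freeze-thaw all samples alike.
- Start with 25 mM phosphate at pH 7.4, 20 mM succinate, 3 µM rotenone and 0.3 to 1 mM cyanide, without quinone or antimycin. Preincubate with succinate, then fungicide, for 10 to 15 minutes to relieve oxaloacetate inhibition, start with 50 µM oxidised cytochrome c, and read at 550 nm. Try 25 °C for both species.
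- Establish linearity with time and protein, trying 2 to 20 µg per well. Then match uninhibited activity across preparations, since IC50 can shift with enzyme load. Subtract the rate remaining with saturating malonate, and use atpenin A5 as a quinone-site control.
- Test eight to ten concentrations in duplicate at constant DMSO, at most 1%. Omit BSA and check potency at two protein loads, because lipophilic fungicides bind to both albumin and membranes.
- Some SDHIs also inhibit complex III, so repeat each curve in both species with 20 mM glycerol-3-phosphate, which bypasses SDH, after checking that it gives a usable rate. A much higher IC50 attributes the succinate result to SDH. If they are close, report that both complexes may contribute.

Fit each preparation separately with a four-parameter logistic model. Report geometric mean IC50s and species ratios with 95% confidence intervals, alongside specific activity and assay conditions. If inhibition never reaches 50%, report the IC50 as above the highest soluble concentration tested.

If complex III is the more sensitive target, as with strobilurins, assay SDH alone at 600 nm with 50 µM decylubiquinone, 60 µM DCPIP and antimycin A. Measure the quinone Km in each species, since unequal saturation can mimic selectivity. If background reduction overwhelms the signal, wash the membranes again or switch both species to succinate-driven oxygen uptake. Enzyme sensitivity alone does not establish whole-animal toxicity.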